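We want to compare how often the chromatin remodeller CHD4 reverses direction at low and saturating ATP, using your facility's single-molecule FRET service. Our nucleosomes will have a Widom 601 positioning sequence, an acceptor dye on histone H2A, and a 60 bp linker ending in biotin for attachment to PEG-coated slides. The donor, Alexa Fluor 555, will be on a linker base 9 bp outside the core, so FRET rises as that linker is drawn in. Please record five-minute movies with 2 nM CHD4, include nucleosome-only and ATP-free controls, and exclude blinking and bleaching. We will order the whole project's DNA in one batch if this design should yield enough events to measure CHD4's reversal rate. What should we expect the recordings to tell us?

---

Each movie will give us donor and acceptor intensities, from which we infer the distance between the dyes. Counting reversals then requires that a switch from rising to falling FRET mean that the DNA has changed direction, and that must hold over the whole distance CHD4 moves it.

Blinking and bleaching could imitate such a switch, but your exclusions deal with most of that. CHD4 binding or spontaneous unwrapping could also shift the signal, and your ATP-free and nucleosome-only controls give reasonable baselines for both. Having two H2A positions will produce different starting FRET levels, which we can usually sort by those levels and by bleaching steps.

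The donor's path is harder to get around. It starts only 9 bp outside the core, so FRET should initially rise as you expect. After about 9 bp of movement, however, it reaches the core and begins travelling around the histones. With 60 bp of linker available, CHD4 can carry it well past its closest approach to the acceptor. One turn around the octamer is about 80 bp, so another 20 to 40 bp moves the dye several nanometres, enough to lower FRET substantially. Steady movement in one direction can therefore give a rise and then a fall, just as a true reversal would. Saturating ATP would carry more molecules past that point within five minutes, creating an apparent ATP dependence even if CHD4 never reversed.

Yet will the donor get that far? Alexa Fluor 555 is a sizeable charged group, and you are asking CHD4 to thread it through close contacts between DNA and histones. It might swing clear, or it might halt progress until the DNA slides out again. All your controls carry the same label, so none shows how an unmodified substrate behaves.

Argument takes me no further. Experiments suggest, on limited evidence, that dyes in this position sometimes hamper sliding, possibly by getting in the way, so sudden returns to the starting FRET may be aborted attempts. The picture varies from one lab to another, which makes this something to verify with your DNA.

Your movies will probably contain many falls without establishing how often CHD4 naturally turns back. Please buy only pilot quantities, and compare gel sliding of this construct with unlabelled and exit-labelled equivalents. Commit to the exit design if it matches the unlabelled one, and keep the ATP-free recordings, since binding can mimic resets. I have little confidence in a reversal rate measured without that comparison.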